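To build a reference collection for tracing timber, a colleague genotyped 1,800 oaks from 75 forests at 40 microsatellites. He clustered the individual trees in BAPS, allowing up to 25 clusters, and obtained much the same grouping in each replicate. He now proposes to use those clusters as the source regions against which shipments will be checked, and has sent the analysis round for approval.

Oak genotypes reflect local drift opposed by far-travelling pollen, so a small source population often differs only faintly from its neighbours. Among 1,800 trees, it is easily absorbed when BAPS forms its initial clusters, whose fineness depends on the maximum allowed. Replicates limited to 25 may all overlook it, so approval should wait.

He should cluster whole forests and treat their best log marginal likelihood as the score to reach. With the same trees, loci and model, that solution is one the individual search could have returned. A lower individual score therefore exposes a missed optimum.

He should then replicate the individual analysis at maxima of, say, 100, 300, 500 and 800, until its score settles at or above the forest value. How high to go is poorly established, so the scores must decide. Starting from the forest partition, where available, offers a second route. Forests planted from mixed stock make the comparison less informative and the higher maxima more important. Source regions should come from the best-scoring partition, once family clusters have been ruled out.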